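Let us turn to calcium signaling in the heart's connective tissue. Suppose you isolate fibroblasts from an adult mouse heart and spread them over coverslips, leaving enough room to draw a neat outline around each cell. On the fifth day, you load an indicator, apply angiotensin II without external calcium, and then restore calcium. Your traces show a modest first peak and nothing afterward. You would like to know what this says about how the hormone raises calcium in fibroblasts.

The room around each cell is what would catch a specialist's eye. After five days of sparse growth on glass, these cells resemble myofibroblasts, with weaker store release and often no detectable entry. Recording more of them will only describe that altered state more precisely.

You need a local density above roughly 300 cells/mm², even when you analyze cells individually. Density is the number attached divided by the wetted area, πd²/4, so shrink the area. Ten thousand cells across 15 mm give about 60 per mm². Across 5 mm, they give about 500.

Pre-plate the cells in a flask for a day, then put 10,000 in a 10 µL drop on dry glass. Keep it humidified for one to two hours before adding medium. Withdraw serum at least a day before recording, and measure small regions inside cells in the middle of the patch.

The target rests on limited evidence, so count nuclei, stain a spare coverslip for the myofibroblast marker α-smooth muscle actin, and confirm that your controls show entry.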